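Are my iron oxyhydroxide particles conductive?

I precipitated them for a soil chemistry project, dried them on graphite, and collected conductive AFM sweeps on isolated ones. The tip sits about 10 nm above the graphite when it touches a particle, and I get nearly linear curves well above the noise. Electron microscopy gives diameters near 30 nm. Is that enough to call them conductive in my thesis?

The usual argument is that electrons cannot tunnel across 10 nm, so the particle must be conducting. Its flaw is that leakage between tip and substrate can give similar curves on insulators at heights up to around 20 nm, even when they are dry and the curves reproduce. The mechanism is unsettled and experience is mixed, with some instruments going quiet at just 2–6 nm. You have to check where yours does.

Put a known insulator, such as vaterite, and a known conductor, such as gold particles, on the same kind of graphite. Both should span your sample's heights, with some taller ones too. Dry them and your sample overnight under vacuum, then work in dry gas without changing tip type or settings. Start with about 100 sweeps on bare graphite, which show your conductance ceiling.

Find each particle in non-contact mode and raise the tip before moving on. Log the gap for every sweep as h = z(tip in contact) − z(substrate). Your relevant figure is the 10 nm gap, whatever diameter the electron microscope shows.

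Now fit the near-zero-bias slope, G = dI/dV, and put all three materials on one plot of G against h. **Trust only sample points above the height where the insulator drops into the noise and gold remains high.** An insulator that keeps conducting even when very tall suggests adsorbed water or dirt.

If your particles clear that height and still show a slope, you can call them conductive, though you will have neither a conductivity value nor the carrier type. Otherwise, your thesis should say that the current was indistinguishable from leakage, which settles nothing either way. You could then seek supporting, though indirect, evidence from thicker pieces. Choose ones that look smooth and continuous in topography, because badly connected piles can falsely appear insulating.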